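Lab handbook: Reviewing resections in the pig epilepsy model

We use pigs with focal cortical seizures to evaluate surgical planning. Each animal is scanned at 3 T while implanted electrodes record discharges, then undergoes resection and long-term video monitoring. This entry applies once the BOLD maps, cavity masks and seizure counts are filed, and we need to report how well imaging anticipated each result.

1. Extract positive clusters at z > 3.1, cluster P < 0.01. Accept maps whose two largest cluster peaks obey 0.0813·z1 + 0.6135·(z1 − z2) > 1, because ambiguous maps predict poorly.
2. Check every cluster against the cavity, because signal loss around contacts can make the true focus look secondary.
3. Sort maps into peak removed, main cluster cut with its peak spared nearby, only a weaker cluster removed, and nothing significant removed. "Nearby" means within 2 cm in humans, which needs validating in smaller brains.
4. Flag only the last group as likely failures, and label both middle groups indeterminate. This step matters most, because seizures often improve after a weaker cluster is removed. Flagging all spared peaks could make a third or more of the flags false alarms.
5. Compare good and poor outcomes between the outer groups with Fisher's exact test, since counts will be small. Review each pig's other accepted maps, as another focus can defeat an accurate resection.
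6. Rerun with other thresholds and with the groups pooled. The human evidence is slight and conflicting, so confirm that the distinction holds in our pigs.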